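Many biological responses reach their maximum with plenty of capacity left over, which makes them poor witnesses to partial damage.

Parasitologists encounter this when counting parasite-containing compartments decorated with host defence proteins. A compartment can shed much of its coat and still be scored positive. Strong immune stimulation can also obscure an enzyme's interference with coating, possibly by supplying more protein than it can handle.

Bacteriologists see it after returning deleted genes to Mycobacterium marinum. The microbe may multiply normally inside amoebae while the restored EsxA protein is too scarce to detect, probably because little is required. Neither outcome reveals how much protein is there.

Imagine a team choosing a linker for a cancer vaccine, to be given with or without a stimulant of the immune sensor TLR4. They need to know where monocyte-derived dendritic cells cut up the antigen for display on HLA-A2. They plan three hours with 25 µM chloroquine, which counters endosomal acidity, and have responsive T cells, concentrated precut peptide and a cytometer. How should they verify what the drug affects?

The tempting check, adding precut peptide and seeing T cells respond normally, relies on an amplified outcome. Such outcomes can hold steady as their foundations shrink. The T cells would probably need only some of the HLA-A2, much as the bacteria seem to need only some EsxA. Modest evidence shows that this chloroquine treatment can indeed lower surface HLA-A2 while that check stays normal. The team might blame endosomal cutting and pick the wrong linker.

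They should measure HLA-A2 by antibody staining after each drug, under the assay's exact conditions. If it drops, chloroquine cannot locate the processing. Inhibitors that preserve HLA-A2 are better guides, including the proteasome blockers epoxomicin (0.25 µM) and MG132 (10 µM). And because TLR4 stimulation can make the same antigen depend on the proteasome, they should map the route twice, with and without 100 ng/ml of the stimulant LPS, delivered together with antigen.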